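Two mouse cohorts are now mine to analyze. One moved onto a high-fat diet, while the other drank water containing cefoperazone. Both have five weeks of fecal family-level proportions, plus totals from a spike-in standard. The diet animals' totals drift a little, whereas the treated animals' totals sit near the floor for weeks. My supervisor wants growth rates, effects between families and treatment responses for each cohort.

One log-ratio Lotka-Volterra script would run on both, but its outputs wouldn't deserve equal confidence. Within each cohort, I need the variance of totals divided by their mean. Far below 1, as I expect for diet, all three parameter classes should roughly match an absolute fit. Close to 1 or over it, as seems likely for cefoperazone, the match for growth can vanish. Treatment responses should match best and interactions tolerably, even though interactions are the only terms load multiplies.

This is a rule of thumb with little data behind it, especially at very high variance, so I'll verify it. I'll smooth K families as (p + 0.001)/(1 + 0.001K) and pick a consistently detected, quiet reference. Then I'll ridge-regress log-ratio rates of change on preceding proportions and treatment, choosing classwise penalties on omitted animals. Repeating this with log-abundance rates and load-weighted proportions, then subtracting the reference's parameters, gives comparable coefficients to correlate by class.

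Any cohort that trips the variance warning gets its relative growth column left blank, with an explanation.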